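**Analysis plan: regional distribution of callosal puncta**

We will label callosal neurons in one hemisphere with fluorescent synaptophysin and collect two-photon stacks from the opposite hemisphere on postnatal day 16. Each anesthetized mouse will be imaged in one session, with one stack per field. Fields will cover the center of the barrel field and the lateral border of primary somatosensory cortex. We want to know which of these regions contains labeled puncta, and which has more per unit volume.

These images arise when tagged synaptophysin collects in vesicle clusters along labeled axons, producing bright spots. Each stack records the spots present in a known volume at the time of the scan.

At this age, some callosal puncta move, split or merge within minutes. That matters when puncta are matched by position between sessions, because one that relocates can be scored as a loss and a gain. Here each field supplies one stack, and no punctum has to be identified again. Ordinary counting answers the question, and we will proceed as follows.

1. We will assign each field to a region using anatomical landmarks, before looking at its counts.
2. We will sample the same range of depths below the pia in both regions, using 1 µm z-steps and consistent acquisition settings.
3. We will exclude fields obscured by bone or blood, and code the remaining files so that the analyst cannot tell their region.
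4. We will detect puncta in 3D, starting with apparent diameters of 0.5–5 µm, and fix the settings for the whole dataset. A punctum spanning several planes will count once, and only if its center lies inside the counting volume.
5. We will calculate each field's density as D = count/volume, keeping empty fields as zeros.
6. We will plot every field at its cortical position, so that variation within a mouse is visible before pooling.
7. We will average fields within each region for each mouse, then subtract the center value from the border value. The mouse will be the unit of replication.

We will present the map of labeled puncta on day 16, the density in each region, and the mean paired difference with its 95% confidence interval.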